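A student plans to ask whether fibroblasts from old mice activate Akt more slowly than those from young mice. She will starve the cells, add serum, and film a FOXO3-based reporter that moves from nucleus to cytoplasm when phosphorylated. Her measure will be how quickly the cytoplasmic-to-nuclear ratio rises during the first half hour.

**Why might that rate mislead her?**

In starved MCF10A mammary cells given epidermal growth factor plus insulin, a FOXO1-based reporter needs about an hour to become Akt-specific. Whether her cells, stimulus and reporter share that delay is unsettled. If they do, a slower rise need not mean slower Akt activation.

**Should she simply delete the first hour?**

No, because that could waste valid data. She should pretreat both groups for 30 minutes with vehicle, a working dose of the Akt inhibitor MK2206, or several-fold more. She should then add serum and image every 5–15 minutes for 2–3 hours beside medium-only controls. A rise in those controls means correcting the handling and repeating.

**How does she decide what to score?**

If MK2206 eliminates the early rise and a second inhibitor, ipatasertib, agrees, she keeps the early rates. Needing the higher dose suggests underdosing. If a rise survives both doses or ipatasertib, she verifies the blockade through phosphorylation of the Akt substrate PRAS40 and scores only after that rise subsides, where both drugs suppress the response.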